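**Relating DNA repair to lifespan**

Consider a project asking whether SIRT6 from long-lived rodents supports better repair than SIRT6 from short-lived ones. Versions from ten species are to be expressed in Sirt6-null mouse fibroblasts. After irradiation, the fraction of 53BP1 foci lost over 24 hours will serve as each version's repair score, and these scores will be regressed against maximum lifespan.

A 53BP1 focus forms when signalling on the chromatin around a break recruits enough protein to be seen. A clearance score therefore reflects the behaviour of that signal as well as the rejoining of DNA, and a lifespan regression inherits any gap between them.

Variants of a single protein can differ in how well the two correspond. In quiescent human cells recovering from camptothecin, TDP1 H493R appears unrepaired by both foci and neutral comet. H263A appears only slightly impaired by foci, but is the poorer repairer by comet at twice the dose, possibly because its breaks stop attracting the marker. Whether SIRT6 variants diverge like this after irradiation should be settled before fitting the regression.

Give all ten lines, with mouse wild-type and empty-vector controls, the same radiation dose in the same vessels. Measure foci and neutral comets in unirradiated cells, just after exposure and at 24 hours, including the fastest-clearing lines. Compare each tail moment with that line's unirradiated value.

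If the assays agree throughout, retain the foci scores. If tails remain where foci have gone, regress comet recovery against lifespan instead.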